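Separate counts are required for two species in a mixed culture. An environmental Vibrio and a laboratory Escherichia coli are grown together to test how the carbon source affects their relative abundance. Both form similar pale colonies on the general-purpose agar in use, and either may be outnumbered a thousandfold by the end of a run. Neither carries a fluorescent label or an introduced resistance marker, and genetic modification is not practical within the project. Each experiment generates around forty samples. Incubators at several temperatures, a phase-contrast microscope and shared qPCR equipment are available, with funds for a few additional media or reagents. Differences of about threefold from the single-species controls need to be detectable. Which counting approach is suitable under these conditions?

I would use selective plating, with each dilution series going onto two media. Colour alone will not do, because at 1000:1 the majority species must be suppressed.

- Count the Vibrio on TCBS at 28 to 30 °C, which strongly inhibits E. coli.
- Count E. coli on LB agar without NaCl at 42 °C. Most vibrios cannot grow under this combination, although V. cholerae and V. mimicus may.

First, plate each pure culture on both media and your usual agar to measure recovery and breakthrough, then test known 1000:1 mixtures in both directions. Use cells from the end of a run, since TCBS can recover stressed Vibrio poorly. Count the single-species controls on the same selective media.

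For forty samples, make tenfold dilutions in a 96-well plate and spot 10 µL in triplicate, spreading 100 µL when numbers are low. Around 50 colonies per count and three or four independent cultures should resolve threefold differences. Dilute in 1 to 2% NaCl and plate promptly without chilling, which can reduce Vibrio recovery.

If Vibrio breaks through, try TBX agar at 44 °C, checking that your E. coli recovers well. If selection still fails or cells clump, use species-specific qPCR against single-copy genes, bearing in mind that it also counts dead cells.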